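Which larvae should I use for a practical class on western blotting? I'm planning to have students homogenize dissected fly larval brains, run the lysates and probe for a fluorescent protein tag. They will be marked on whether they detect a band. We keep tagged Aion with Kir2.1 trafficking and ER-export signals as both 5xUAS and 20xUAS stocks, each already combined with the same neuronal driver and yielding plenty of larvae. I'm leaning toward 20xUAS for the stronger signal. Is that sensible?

**Best answer:** Yes, it is. The choice between those stocks matters when you want to silence neurons and interpret what a living larva does. At 20xUAS, Aion with those signals can blunt nociceptive behavior before it has been switched on, so people doing that work should begin with 5xUAS.

Your students will be detecting protein in a lysate. Nothing they conclude depends on how the animal would have behaved, and having more tagged protein makes a beginner's blot easier to read.

Prepare the samples as you would for any membrane protein. Keep the tissue cold, lyse it in a detergent buffer with protease inhibitors, and warm it gently in sample buffer, since boiling can aggregate membrane proteins. Load similar amounts in each lane, with a ladder and the usual lysate from untagged larvae. Remind the class that the antibody is detecting a fusion, so the band should run higher than the fluorescent protein alone.

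Go ahead and expand the 20xUAS stock for the class.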